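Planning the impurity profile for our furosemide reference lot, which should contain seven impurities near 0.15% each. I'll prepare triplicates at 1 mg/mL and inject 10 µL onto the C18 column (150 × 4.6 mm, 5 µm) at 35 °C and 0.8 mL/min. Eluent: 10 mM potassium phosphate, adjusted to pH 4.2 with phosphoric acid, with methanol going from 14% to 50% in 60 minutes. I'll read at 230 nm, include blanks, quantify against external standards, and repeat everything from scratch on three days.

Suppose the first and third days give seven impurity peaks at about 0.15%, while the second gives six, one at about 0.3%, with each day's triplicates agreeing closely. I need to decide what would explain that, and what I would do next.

One peak disappears, another doubles, and the total stays near 1.05%. That points to two impurities coeluting. Tight triplicates implicate something shared across that day's run.

Could ordinary preparation differences move a peak that far? Small flow, temperature or methanol errors mostly shift peaks together, but pH is a real weakness here. Phosphate has pKa values near 2.1 and 7.2, so it barely buffers at 4.2. Furosemide's carboxyl pKa is roughly 3.8, and its acidic relatives will probably also be partly ionised. A shift of a tenth or two could therefore change their relative retention enough to merge neighbours.

I'll compare day two's standard retention times, spike individual impurities using that eluent if any remains, and run pH 4.0, 4.2 and 4.4 to confirm the cause.

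The likely explanation is pH-driven coelution in an unchanged lot, so I won't report 0.3% as one impurity. I'll move to about pH 3.0, where phosphate buffers, re-establish separation of all seven, require resolution of at least 1.5 daily, and repeat the profile.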